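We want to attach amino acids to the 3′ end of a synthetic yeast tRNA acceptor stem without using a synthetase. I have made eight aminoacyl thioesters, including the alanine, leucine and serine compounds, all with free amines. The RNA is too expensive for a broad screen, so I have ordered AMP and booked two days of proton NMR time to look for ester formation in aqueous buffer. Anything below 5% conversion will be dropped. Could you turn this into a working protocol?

Make one change before you start: screen with plain, unprotected adenosine. The last residue of your RNA is attached through a phosphodiester, which has one negative charge, and diesters react about as well as nucleosides. AMP is a phosphate monoester, can carry a second charge, and is much less reactive. The probable reason, inferred from reactivity trends, is that the extra charge raises the pKa of the 2′,3′-diol. With AMP, useful thioesters could fall below your cutoff.

1. Mix about 20 mM adenosine with 200 mM thioester in 0.5–1 M MES, pH 6.5, at room temperature. If the adenosine will not dissolve, use 2 mM. Its 5′-hydroxyl barely competes and needs no protection.
2. Collect proton spectra for at least a day. Add the H1′ integrals of the 2′-ester, 3′-ester and bis-ester, then divide by the total for all adenosine species. A simple alanine thioester should give roughly 20–25%.
3. Repeat with 2′-deoxyadenosine and 2′,3′-dideoxyadenosine. Both should barely react if the diol is the site.
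4. Test the hits on labelled RNA annealed to its complement. Pairing suppresses acylation at internal 2′-hydroxyls, which would otherwise inflate the apparent charging.
5. Separate the products on a cold denaturing gel near pH 5 to preserve the esters. Include a duplex whose labelled strand ends in a 3′-phosphate, which should give almost no product.

Carry closely ranked candidates forward together, since their order may change on RNA. If your acceptor stem has the usual unpaired 3′ overhang, that can also change yields, so finish on the real construct.

Results from other labs are mixed, and this pattern may not hold in your system. Use some of the AMP you ordered to check it, running one tube beside adenosine with the alanine thioester before you discard any candidates.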